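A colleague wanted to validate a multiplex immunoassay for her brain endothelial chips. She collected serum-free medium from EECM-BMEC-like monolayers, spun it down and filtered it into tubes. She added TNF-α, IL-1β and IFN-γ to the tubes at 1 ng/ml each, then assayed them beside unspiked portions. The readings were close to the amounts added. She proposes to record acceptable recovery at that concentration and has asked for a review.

Recovery data come from adding a known amount of analyte to a sample and seeing how much the assay finds. Her dose could badly injure these monolayers overnight, since even 50 to 100 pg/ml of each cytokine together causes cell loss. However, she added the mixture to harvested, filtered medium, so no cells encountered it. The usual calculation stands: subtract the unspiked reading from the spiked reading, divide by the added concentration and multiply by 100. If each analyte meets her preset limits, commonly 80 to 120%, she can record it as acceptable.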